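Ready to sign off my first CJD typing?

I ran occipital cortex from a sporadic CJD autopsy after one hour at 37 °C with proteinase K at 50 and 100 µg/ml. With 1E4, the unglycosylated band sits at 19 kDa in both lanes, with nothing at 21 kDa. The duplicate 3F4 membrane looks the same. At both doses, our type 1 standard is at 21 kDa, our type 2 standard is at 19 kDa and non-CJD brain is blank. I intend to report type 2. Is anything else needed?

You can go ahead and report type 2.

The time to distrust a 19 kDa band with 1E4 is after mild digestion, around 5–10 µg/ml proteinase K. Under those conditions, type 1 can appear about 2 kDa smaller than usual, and abnormal PrP that is mostly protease-sensitive can produce a similar band. The evidence comes from a handful of brains in one laboratory, so nobody can say how common this is, but it is why the type must come from the band that remains above 25 µg/ml.

Your digests were at 50 and 100 µg/ml, so that concern does not apply. The normal sign-off is enough.

1. Verify the negative control. Your non-CJD lanes are empty, showing that normal PrP was removed.
2. Verify the standards. They separate into 21 and 19 kDa as expected, so the conditions are suitable for typing with your enzyme, buffer and tissue load.
3. Compare the patient's unglycosylated band with them. It matches the type 2 standard at both doses, and the two antibodies agree.
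4. Look for a second persistent unglycosylated band. You have none at 21 kDa, so nothing in this sample suggests mixed types.
5. Write the result with its conditions. Suitable wording is: "Occipital cortex contains type 2 PrP^Sc. The unglycosylated fragment migrates at 19 kDa with 1E4 and 3F4 after proteinase K at 50 and 100 µg/ml for one hour at 37 °C. Controls performed as expected."

There is no reason to spend tissue on lower doses or on tests for protease-sensitive PrP^Sc. Those tests become relevant when the signal dies away at about 25 µg/ml and 3F4 detects nothing, whereas your band withstands four times that dose. File both membrane images with the report and submit it through your usual review.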